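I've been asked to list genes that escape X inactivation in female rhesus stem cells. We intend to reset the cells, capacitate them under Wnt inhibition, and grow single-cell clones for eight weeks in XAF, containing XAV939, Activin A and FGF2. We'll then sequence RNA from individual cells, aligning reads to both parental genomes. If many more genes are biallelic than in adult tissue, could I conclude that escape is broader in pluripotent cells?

A mixture of cells silencing opposite X chromosomes is the classic false positive, but reading cells individually removes it.

The inference also assumes that a state set up at the start is still there two months later, with nothing to vouch for it except a treatment continued from the setup. Conditions under which something is acquired may do little to retain it. If it slips, the effects of culture get read as natural properties of the cells.

For me, that would mean calling reactivated genes escapees and making the list too long. There's a concrete reason to suspect it. Reset, capacitated human cells lose XIST by roughly fifty days in XAF, despite its Wnt inhibitor, and keep it in E8. That difference is unexplained and comes from a single line, so I can't assume that rhesus cells follow suit. Nor could I claim broader escape without checking.

E8 is the expansion medium to choose for human cells, so I'll divide one capacitated rhesus batch between E8 and XAF, checking that both stay undifferentiated. I'll bank starting cells and combine XIST RNA-FISH with H3K27me3 staining at the outset, at three weeks and at the earliest possible harvest. Loss of both signals will be my criterion for erosion. I won't borrow XACT as a shortcut, since even in humans it can remain on a newly silenced X. A gene will be a candidate escapee only if it's already biallelic at baseline and stays so in cultures retaining both marks.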